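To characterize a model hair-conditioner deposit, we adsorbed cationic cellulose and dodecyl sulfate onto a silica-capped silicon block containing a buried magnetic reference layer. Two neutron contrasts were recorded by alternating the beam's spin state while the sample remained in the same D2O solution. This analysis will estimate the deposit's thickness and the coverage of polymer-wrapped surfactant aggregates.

Both curves will be co-refined with one structure, including a single aggregate coverage. Separate coverages deserve testing when contrasts are made by deuterating the surfactant or solvent, because substitution may alter how extended structures assemble. Here the contrast comes from neutron spin. Both curves sample the same deposit at the same isotopic composition over the same period.

We will share every thickness, roughness and volume fraction. Only the magnetic contribution to the reference layer's scattering length density will change sign between spin states. Each organic layer's density will be calculated as Σφᵢρᵢ, using component volume fractions and scattering length densities corrected for proton exchange. Chains and headgroups will be constrained to equal molar amounts.

If one spin state fits poorly, we will examine polarization efficiency, normalization and the reference layer's magnetization. We will not assign it a different coverage, which would have no physical meaning.

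Thickness and coverage will be reported for this composition with uncertainty intervals, noting any correlation between the polymer and surfactant fractions.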